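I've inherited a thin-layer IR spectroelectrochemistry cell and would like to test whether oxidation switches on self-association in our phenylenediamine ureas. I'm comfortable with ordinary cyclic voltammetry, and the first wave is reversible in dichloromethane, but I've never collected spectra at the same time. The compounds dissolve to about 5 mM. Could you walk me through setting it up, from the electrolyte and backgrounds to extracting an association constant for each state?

Run a dilution series in each oxidation state, following the free and bonded N–H bands. Oxidation alone can shift N–H and carbonyl bands, so a change on electrolysis doesn't itself show association.

1. Use dry, degassed dichloromethane with 0.1 M tetrabutylammonium tetrakis(pentafluorophenyl)borate. Hexafluorophosphate is fine for practice, but binds oxidised ureas and can mimic self-association.
2. Leak-test the cell, measure its path from empty-cell fringes, and rehearse with ferrocene.
3. Collect electrolyte backgrounds at each intended potential, using 4 cm⁻¹ resolution and 64 scans.
4. Fill without bubbles and locate the wave at 2 to 5 mV/s every time, since silver pseudoreferences drift.
5. Record the neutral spectrum, then hold about 150 mV past the first wave, short of the second, until the spectrum settles. Reduce back and check recovery, because electrolysis can expose proton transfer that ordinary voltammetry misses.
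6. Repeat at six to eight concentrations from 5 mM down to your detection limit.
7. Fit each state's own free N–H area per unit path against concentration to dimer and isodesmic models, giving each state its own constant and absorptivity. Use the carbonyl if N–H is too weak. Fit only fully neutral or fully oxidised spectra. In between, radicals may also alter neutral molecules' bands through mixed-valence association, so free N–H loss gives only an upper bound on hydrogen bonding, even after subtracting the oxidised fraction.

A bonded fraction that rises with concentration supports self-association. A constant one suggests an oxidation shift mistaken for bonding, anion binding, intramolecular bonding or saturated association. If the neutral form barely associates, report an upper limit. If the oxidised form seems to stay associated, dilute further using UV-vis-NIR, which can also reveal radical cation π-dimers.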